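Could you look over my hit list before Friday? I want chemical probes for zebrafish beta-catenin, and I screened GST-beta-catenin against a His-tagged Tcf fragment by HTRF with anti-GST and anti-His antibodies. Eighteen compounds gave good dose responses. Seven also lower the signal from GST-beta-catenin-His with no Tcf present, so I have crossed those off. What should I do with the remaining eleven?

Put the seven back for now. Your control contains beta-catenin, so a compound that binds it could lower that signal too. You may have crossed off the probes you want.

First, titrate GST-beta-catenin-His to match your primary signal, and prepare His-GST at that same concentration with identical antibodies and buffer. Run all eighteen compounds as dose responses in the three assays. Calculate R = 10,000 × emission at 665 nm / emission at 620 nm, then percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Check the 620 nm channel for optical interference.

Let His-GST decide the rejections. Drop anything that inhibits it at about the concentrations active in your screen. Any of the seven that spare it are candidate beta-catenin binders, even if their other two curves overlap.

Next, measure binding to GST-free beta-catenin by thermophoresis, including compounds flat in both controls for comparison. This matters because the pattern has little evidence behind it, and aggregation or unfolding could mimic it. Finish with co-immunoprecipitation of the native complex, normalised to recovered bait, and a cellular test of beta-catenin activity.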